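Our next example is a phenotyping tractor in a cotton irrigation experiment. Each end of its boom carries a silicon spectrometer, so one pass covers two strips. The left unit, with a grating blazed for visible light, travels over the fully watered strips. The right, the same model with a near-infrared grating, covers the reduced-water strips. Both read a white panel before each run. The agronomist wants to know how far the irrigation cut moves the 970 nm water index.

Most people would subtract the left average from the right, but that answer contains any disagreement between the sensors as well as the irrigation effect. The panel cancels simple differences in sensitivity. It does not cancel stray light or residual dark signal, which may loom larger near 970 nm, where silicon is insensitive. An error of 2% in R970/R880 moves the normalized index by roughly 0.01, however many passes you drive.

These offsets are poorly documented, so find out what your own boom does. Mount both sensors together, looking at the same cotton from the same height, with matching footprints, panel and smoothing. Record simultaneously over everything from lush to wilted plants. Now graph the left-minus-right index against each pair's mean. Where the gap is constant, add its average to all right-hand readings. Where it changes with the index, fit a Deming line, which allows for noise in both sensors. Verify on reserved plots that the remaining gap averages about zero. Only then estimate the irrigation effect, with error bars that include the calibration.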